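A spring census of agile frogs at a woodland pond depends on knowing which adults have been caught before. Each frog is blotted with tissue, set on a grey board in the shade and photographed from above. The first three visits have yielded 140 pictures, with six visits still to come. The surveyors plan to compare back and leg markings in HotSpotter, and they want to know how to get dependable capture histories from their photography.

These frogs are sitting in air, with their legs folded. Each picture therefore combines pigment, posture and lighting, although only pigment identifies the animal. Folding hides markings, while bumps and muscles cast shadows that HotSpotter mistakes for pattern, even on blotted, shaded skin.

Both nuisances must therefore be controlled. Submerge each frog briefly in shallow, clean water to suppress shadows and gloss. Since swimming would vary its posture, have an assistant hold its ankles and ease the legs backwards, short of straight, identically each time. Then photograph squarely from above through still water.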